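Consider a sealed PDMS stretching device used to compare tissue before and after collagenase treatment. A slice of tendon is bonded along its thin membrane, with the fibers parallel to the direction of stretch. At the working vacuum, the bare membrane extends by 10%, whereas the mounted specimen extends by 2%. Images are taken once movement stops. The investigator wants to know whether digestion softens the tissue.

Compare steady strains at equal vacuum. This comparison fails for soft epithelia that leave PDMS stretch unchanged. There, recoil time against a cell-free baseline may reveal damage, although findings vary and the effect needs local verification. The tendon, however, cuts extension fivefold, so its stiffness is plainly visible in static images. Calculate strain as the change in landmark spacing divided by resting spacing, before and after digestion, and confirm that the bond has not slipped. An increase toward the bare value, beyond any change in buffer controls, indicates softening.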